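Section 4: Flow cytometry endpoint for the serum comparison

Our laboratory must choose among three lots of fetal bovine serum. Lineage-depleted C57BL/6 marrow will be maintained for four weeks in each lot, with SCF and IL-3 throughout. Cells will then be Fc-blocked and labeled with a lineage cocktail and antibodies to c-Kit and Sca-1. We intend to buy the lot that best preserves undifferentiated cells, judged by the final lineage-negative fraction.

The ranking could be distorted by mast cells, which usually dominate such cultures at four weeks and take up antibody nonspecifically despite Fc block. A fluorescence-minus-one (FMO) gate ignores this uptake. If mast cells make up three quarters of a flask and a third cross that gate, the lineage-negative fraction falls by 25 points.

For each lot, the analyst will therefore proceed as follows.

1. Prepare a full stain, an FMO and a tube in which isotype controls, matched also for dye and concentration, replace only the lineage antibodies.
2. Pretreat all three with Fc block and heparin, titrated to reduce background without weakening fresh marrow positives. Retain an additional isotype tube without heparin.
3. Place the gate above the treated isotype tube's dim population.
4. Calculate the artifact as the isotype percentage above the FMO boundary minus the FMO percentage.
5. Stain FcεRIα separately and rank lots on lineage-negative, FcεRIα-negative cells, because mast cells can resemble progenitors.

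Support for this procedure is qualitative, so we will verify that the excess events are mostly FcεRIα-positive and diminish with heparin.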